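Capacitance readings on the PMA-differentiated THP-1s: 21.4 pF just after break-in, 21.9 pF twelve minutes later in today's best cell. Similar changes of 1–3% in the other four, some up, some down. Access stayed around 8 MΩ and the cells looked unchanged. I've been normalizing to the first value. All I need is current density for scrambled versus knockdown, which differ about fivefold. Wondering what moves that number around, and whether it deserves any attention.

It doesn't deserve any attention. A 1 to 3% change in either direction is ordinary measurement scatter, and normalizing to the first value is fine. Your best cell moved by 0.5 pF, or about 2%, which can't affect a fivefold difference.

The number is estimated from the capacitive transient, so it moves with small changes in access, leak and the fit or dial setting. Bath level also changes the pipette's stray capacitance, and macrophage-like cells add and retrieve a little membrane all the time. With steady access and no consistent direction, there's no sign of a problem.

Keep taking the reading at the same point in both groups, and report their capacitances alongside the densities so readers can see whether knockdown changed cell size. I'd only look twice at a cell that shifted by more than about 10%, especially with rising access or visible swelling.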